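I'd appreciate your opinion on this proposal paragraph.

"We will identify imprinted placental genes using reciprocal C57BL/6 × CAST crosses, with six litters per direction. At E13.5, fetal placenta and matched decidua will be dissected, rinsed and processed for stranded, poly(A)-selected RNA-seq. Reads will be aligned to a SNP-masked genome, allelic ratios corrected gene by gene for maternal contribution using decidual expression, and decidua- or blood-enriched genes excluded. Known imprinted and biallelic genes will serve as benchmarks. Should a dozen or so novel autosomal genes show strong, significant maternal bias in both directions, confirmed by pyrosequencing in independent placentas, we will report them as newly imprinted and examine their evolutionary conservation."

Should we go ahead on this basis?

A list of novel genes that all favour the maternal allele makes me ask what else could produce that pattern. Mapping bias and strain-specific regulation seem unlikely, because they follow the strain and would reverse parental direction in reciprocal crosses. SNP masking helps further. Maternal tissue, however, supplies maternal alleles in both directions, exactly as imprinting would.

The proposal does address this through rinsing, correction and exclusion, which should handle ordinary carryover of decidua and blood. But the correction assumes that maternal cells inside the placenta express the same genes as the dissected decidua. Maternal immune cells lodged in the labyrinth, or decidual cells tightly attached to the junctional zone, may differ considerably. A transcript abundant in those cells but scarce in bulk decidua and blood would pass the filter and be undercorrected. If fetal cells barely express it, even slight contamination could produce strong maternal bias.

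Would the checks expose that? Known imprinted and biallelic genes that are well expressed in trophoblast would behave properly, since fetal transcripts swamp the contamination. Pyrosequencing independent placentas would confirm the ratio, but the same maternal cells would be present. Neither establishes whose cells made the RNA. A genome-wide screen also selects for precisely these exceptions, so a dozen is a plausible number of artefacts.

I would run the screen, but I think there is a substantial risk that many such candidates would be false, and I would add one requirement before calling them imprinted. Transfer reciprocal F1 embryos into recipients of a third strain, and assay candidates at variants distinguishing the recipient from the genetic mother. True imprinting should favour the egg donor's allele, whereas contamination should carry the recipient's. Genes that lack informative variants should remain candidates, and only those that pass should enter the conservation analysis.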